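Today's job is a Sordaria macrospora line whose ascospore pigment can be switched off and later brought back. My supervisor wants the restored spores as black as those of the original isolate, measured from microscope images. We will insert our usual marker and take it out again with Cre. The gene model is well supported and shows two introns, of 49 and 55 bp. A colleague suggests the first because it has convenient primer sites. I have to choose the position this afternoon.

What matters is the allele I'm left with. Either intron would retain a loxP site, which in so little space can impair the gene badly even if donor, branch point and acceptor survive. I'll instead join the arms roughly 7 bp before the start codon, removing no bases and ensuring the remnant adds no start codon. The whole cassette should still block pigment, and the remnant may cost almost nothing. Since support is limited and reports disagree, I'll check that genotyped excisants darken as early and as fully as the original isolate.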